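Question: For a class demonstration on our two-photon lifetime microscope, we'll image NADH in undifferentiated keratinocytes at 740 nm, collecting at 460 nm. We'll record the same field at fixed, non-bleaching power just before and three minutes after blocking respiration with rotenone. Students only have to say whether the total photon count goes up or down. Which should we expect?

Best answer: You're summing a window that holds more than your target, which can mislead when the background differs between the things compared. In fecal NMR, for instance, a variable broad baseline gets added to metabolite peaks and can create false group differences.

Your background is keratin, which shares NADH's band and, at about 1.5 ns, passes for bound NADH in fits, especially from 780 nm upward. To reverse your answer, though, its contribution would have to change between frames. The same cells contain essentially the same keratin three minutes later, so it dilutes the percentage change without altering its sign.

Expect the count to rise as unoxidised NADH accumulates, and run the demonstration as planned.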